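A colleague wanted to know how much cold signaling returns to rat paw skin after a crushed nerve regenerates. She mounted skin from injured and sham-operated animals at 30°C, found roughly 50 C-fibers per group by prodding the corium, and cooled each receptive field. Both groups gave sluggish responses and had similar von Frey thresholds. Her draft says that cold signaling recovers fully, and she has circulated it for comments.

Full recovery is not yet established. Fifty prodded units can miss a class comprising up to about 6% of fibers, including strong cold responders with ordinary mechanical thresholds. Their loss would go unnoticed.

She should also search both groups by passing ice just above the corium, without touching, from a 33–35°C baseline. After isolating and rewarming each briskly firing unit, she should cool it to about 7°C over 60 seconds. She can then compare response strength and positives per filament tested, with equal effort in each group. Only the prodded sample should supply the percentage of responders.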